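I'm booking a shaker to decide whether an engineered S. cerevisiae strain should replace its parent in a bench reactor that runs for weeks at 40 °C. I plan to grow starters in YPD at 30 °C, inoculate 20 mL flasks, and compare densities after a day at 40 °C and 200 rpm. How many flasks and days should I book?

The booking depends on the fact that your cells are raised under one condition and immediately judged under another. Cells keep traces of their upbringing. Mouse melanoma cells grown crowded form poorer tumours after injection despite high viability, probably because they have shifted to a slower-growing state.

Your starters may likewise pass on material made at 30 °C, letting the parent keep pace at first. You could reject the better reactor strain, however many flasks you ran.

Because a heat advantage can go undetected for the first day or two, book ten places for a week, with spare days. Run five independent lineages per strain at 40 °C, diluting to OD600 0.1 every 24 hours for about seven passages. Once 24-hour densities level off, average each lineage's last three and compare strains with Welch's t-test.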